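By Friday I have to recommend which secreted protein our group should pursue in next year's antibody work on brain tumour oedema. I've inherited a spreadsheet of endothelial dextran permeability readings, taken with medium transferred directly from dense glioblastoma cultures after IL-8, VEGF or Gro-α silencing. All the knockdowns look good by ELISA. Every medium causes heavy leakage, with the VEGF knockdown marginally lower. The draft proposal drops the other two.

I can't rank targets from this yet. Uniformly heavy leakage could mean that the assay is at its ceiling, where leftover ligand and overlapping factors conceal real contributions. We might discard a useful candidate on the strength of noise.

What I need first is a dose curve for control medium: neat, 1:5, 1:20, 1:50 and 1:100, and weaker still if leakage hasn't fallen. Around 1:20 is a reasonable opening guess for IL-8, though it comes from a single cell pairing, so our own curve decides. I'll select a point a little under the plateau with plenty of room above baseline. With that fixed, every medium gets the same dilution in serum-free medium, and I'll read dextran passage at about an hour across independent batches.

Any candidate whose loss reduces leakage must then pass add-back and neutralising antibody checks. Even that only shows a contribution at the tested dose, and cannot promise benefit in a tumour. On Friday I'll recommend keeping all three until we can see diluted and neat results together.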